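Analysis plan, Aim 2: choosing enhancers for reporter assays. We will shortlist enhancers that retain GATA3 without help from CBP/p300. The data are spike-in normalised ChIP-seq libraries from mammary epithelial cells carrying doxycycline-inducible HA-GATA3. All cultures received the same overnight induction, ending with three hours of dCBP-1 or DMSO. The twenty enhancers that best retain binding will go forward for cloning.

Below saturation, ChIP signal roughly tracks protein abundance times binding per molecule. Brief CBP/p300 degradation can raise transgene expression, so extra GATA3 could put dependent enhancers on our shortlist. Spike-ins do not correct this. Because evidence for the rise is limited, we will first quantify nuclear HA-GATA3 by immunoblot in both arms on the ChIP schedule. If levels match, ranking will proceed. Otherwise, we will titrate doxycycline separately in each arm until they do, repeat the ChIP with abundance confirmed in that batch, and rank enhancers from the new libraries.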